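"This powder contains less glucose than the others," you might say, glancing at a cellulose analysis. But coarse, agglomerated cellulose can remain partly undissolved after the standard acid treatment, probably because the acid hasn't worked its way inside. Mill it, swell it longer, and more glucose appears. A reagent can only report on the material it reaches.

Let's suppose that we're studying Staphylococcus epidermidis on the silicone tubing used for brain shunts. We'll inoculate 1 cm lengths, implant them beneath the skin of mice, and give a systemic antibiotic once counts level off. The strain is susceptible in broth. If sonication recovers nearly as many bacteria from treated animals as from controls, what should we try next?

Before changing drugs, ask whether our reagent also has an interior to penetrate. The antibiotic stands in for the acid, and the tube for the agglomerate. Under the skin, nothing runs through catheter pieces, and tissue and immune cells seal the bore. That can erase an antibiotic's apparent effect on Staphylococcus aureus, probably by hindering entry. We should suspect it here, or we may blame tolerance wrongly.

We can't mill an implant, but we can open it. Repeat the experiment with some lengths split end to end before inoculation, and implant those with the lumen facing down on the tissue. Run whole tubes alongside, with vehicle controls for each. If the plug is responsible, the reduction should be greater on split pieces, and those are what we should use to measure activity against exposed biofilm.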